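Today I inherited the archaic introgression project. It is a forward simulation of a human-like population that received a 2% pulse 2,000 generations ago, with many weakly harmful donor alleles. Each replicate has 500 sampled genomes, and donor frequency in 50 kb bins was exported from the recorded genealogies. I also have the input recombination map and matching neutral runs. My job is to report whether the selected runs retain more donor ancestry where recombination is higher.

These frequencies come from the simulator's bookkeeping: it follows each segment back to its source population and counts the donor copies. A tiny tract is recorded as faithfully as a huge one.

With real genomes of this admixture age, I would hesitate over 50 kb bins. Ancestry would have to be inferred, callers would disagree at that scale, and easier detection of long tracts in low-recombination regions could drag the correlation below zero. Here nothing was inferred and no posterior threshold was applied, so that bias has no way in. I can use the bins as they are.

I'll average the input recombination rate over the same bins and calculate its correlation with donor frequency in each replicate. Then I'll compare the mean correlation between selected and neutral runs, taking uncertainty from the independent replicates because adjacent bins are linked. The neutral runs should center on zero. If the selected runs lie clearly above them, I'll attribute the difference to selection in the model and report it along with the bin size.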